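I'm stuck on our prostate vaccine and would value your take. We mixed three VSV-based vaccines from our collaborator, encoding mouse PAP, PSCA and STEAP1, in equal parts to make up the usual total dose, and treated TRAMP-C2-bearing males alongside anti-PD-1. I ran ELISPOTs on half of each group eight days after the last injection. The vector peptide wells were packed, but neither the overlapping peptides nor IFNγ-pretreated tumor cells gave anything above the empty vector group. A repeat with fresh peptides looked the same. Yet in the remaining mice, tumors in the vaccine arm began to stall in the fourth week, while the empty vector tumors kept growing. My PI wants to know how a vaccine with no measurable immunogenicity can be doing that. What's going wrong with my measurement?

Probably nothing is technically wrong, given the vector response and the repeat. Most likely you measured too early. Assuming a splenic IFNγ ELISPOT, I'd consider these in order:

- CD8 responses to VSV-encoded self antigens can build for weeks after the antiviral peak, and splitting the dose three ways can delay detection further. A week four stall fits, though it doesn't prove this. Repeat the ELISPOT in both arms about 30 days after the last injection, sooner if controls near their endpoint. Retest negatives singly at full dose.
- The response may be CD4-driven and make another cytokine, as VSV-delivered self antigens can work through Th17 cells. Restimulate whole splenocytes with peptides or tumor lysate for 48 to 72 hours, testing the antigens separately and together, and measure IL-17A, TNF and IFNγ.
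- The effectors may sit in the tumor or reflect antigen spreading, so test tumor and draining node lymphocytes against TRAMP-C2. A week of peptide expansion can reveal rare cells.
- Antibodies may contribute, since PSCA and STEAP1 are surface proteins. Stain intact TRAMP-C2 cells with serum from both arms.

Bleed the remaining mice now, and freeze spare cells at harvest. The deciding experiment for mechanism is a repeat with CD4 depletion, CD8 depletion and isotype arms, typically 200 µg twice weekly, which also tests whether the stall reproduces. Start depleting after vaccination to separate effector function from help during priming.

Tell your PI that you have preliminary evidence of insert-dependent tumor control, and that the ELISPOT only argues against a strong early systemic IFNγ response.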